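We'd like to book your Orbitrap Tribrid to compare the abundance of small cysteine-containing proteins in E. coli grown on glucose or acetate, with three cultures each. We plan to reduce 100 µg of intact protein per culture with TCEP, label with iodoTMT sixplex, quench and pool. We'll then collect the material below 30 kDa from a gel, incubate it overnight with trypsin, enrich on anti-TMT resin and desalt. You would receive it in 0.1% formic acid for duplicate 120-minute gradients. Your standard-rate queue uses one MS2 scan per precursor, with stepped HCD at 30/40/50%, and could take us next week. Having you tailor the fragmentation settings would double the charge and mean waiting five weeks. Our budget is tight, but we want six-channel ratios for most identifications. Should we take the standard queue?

The main issue is whether a single MS2 scan can both identify an iodoTMT peptide and release enough reporter signal. Reporters generally benefit from more collision energy than sequence ions do, so one low setting would worry me. But stepping through 30, 40 and 50% combines gentle and hard fragmentation in the same spectrum, which is much of what I would aim for in a tailored method. The sixplex reporters are about one dalton apart, so they need no exceptional resolution either.

Could the glucose and acetate channels diverge for reasons other than abundance? Cysteine oxidation may vary with carbon source, but TCEP before labeling removes differences in disulfide state. Gel recovery, digestion and enrichment can all be uneven for small proteins, but the six samples are already pooled, so they share those losses. That may cost identifications, which different collision energies would do little to recover.

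Co-isolated peptides could compress the ratios, since quantification comes from MS2. However, a bacterial proteome restricted by size and then enriched for cysteine peptides is a fairly simple mixture for a 120-minute gradient. Some compression may remain, but it would mainly understate changes without emptying channels, and it doesn't justify twice the price for this comparison. Weak signal also seems unlikely to affect most identifications, with 600 µg of starting protein and duplicate runs.

The only setting I still need to be sure of is the lower scan limit, because one that rises with precursor m/z can exclude the reporters at 126 to 131. Confirming that costs nothing.

I'm fairly confident this method will give six-channel ratios for most identifications. Take the standard queue next week, and note on the booking that the MS2 scans must start at about m/z 120 or below.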